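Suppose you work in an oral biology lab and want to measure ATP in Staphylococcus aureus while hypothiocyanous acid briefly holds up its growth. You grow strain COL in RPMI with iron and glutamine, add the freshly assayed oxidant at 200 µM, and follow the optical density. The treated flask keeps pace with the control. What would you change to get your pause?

The word a specialist hears is RPMI. You might expect rich broth to soak up this oxidant, but COL is actually more sensitive in LB. There, about 135–250 µM buys a recoverable pause of one to two hours, whereas even 250 does little in RPMI. So put 250 µM from one batch into both media at OD540 0.5, with buffer controls, and watch for four hours. If only LB stalls, titrate there. If neither does, check your stock. The cause is unknown, and other strains need their own comparison.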